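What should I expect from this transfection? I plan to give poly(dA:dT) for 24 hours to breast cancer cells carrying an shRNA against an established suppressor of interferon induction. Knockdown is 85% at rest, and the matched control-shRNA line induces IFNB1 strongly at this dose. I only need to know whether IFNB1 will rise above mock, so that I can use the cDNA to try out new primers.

Best answer. Your knockdown is defined at rest and used after stimulation, which often calls for care, since a treatment that reverses a manipulation can erase the contrast between groups. Poly(dA:dT) can bring a silenced transcript back within a day, even while control levels stay steady. Someone comparing the two lines could then miss a real suppressor.

You aren't making that comparison, though. If silencing holds, your cells lack a brake and should respond at least as well as the controls. If the suppressor returns completely, they should behave like the controls, which respond strongly. Either way, expect IFNB1 well above mock. Transfect as planned, harvest at 24 hours, and test the primers on that cDNA. You don't need to measure the suppressor for this.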